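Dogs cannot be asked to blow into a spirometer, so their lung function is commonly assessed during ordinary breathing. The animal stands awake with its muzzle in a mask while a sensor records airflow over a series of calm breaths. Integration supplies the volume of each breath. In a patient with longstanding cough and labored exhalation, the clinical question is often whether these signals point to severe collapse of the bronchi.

Plot both flow and remaining breath volume against time. Severe collapse can produce a brief rush of air followed by a long, weak outflow. Because this tail takes much time but little volume, the customary flow-volume curve can look unscooped.

Time the tail from when declining flow passes one quarter of its peak until sustained inspiration, and divide by expiratory duration. Healthy values are small, whereas severe cases often exceed one half. The volume plot should plunge and then flatten. Evidence remains limited, so confirm by bronchoscopy, and remember that normal traces cannot exclude collapse.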